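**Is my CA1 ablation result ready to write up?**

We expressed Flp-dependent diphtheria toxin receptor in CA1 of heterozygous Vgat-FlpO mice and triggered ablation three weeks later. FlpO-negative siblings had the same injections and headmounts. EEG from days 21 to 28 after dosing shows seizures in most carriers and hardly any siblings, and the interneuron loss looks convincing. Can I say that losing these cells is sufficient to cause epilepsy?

**Best answer:** Not yet, because your carriers may have been seizing before you dosed them. In this line, possibly over half of heterozygotes seize after virus injection and implantation alone, and their rates can resemble those in your late recording window. Neither negative siblings nor histology rules that out. For now, report the seizures and say that you cannot separate ablation from the line's susceptibility.

Next time, randomize carrier littermates among receptor plus toxin, receptor plus saline, and reporter plus toxin, keeping surgery identical. Give them two weeks to recover and record at least seven days of continuous video-EEG before dosing. Keep recording for four weeks or more, since starting on day 21 can miss the strongest effect.

For each week, estimate the effect as the average change from baseline seizure frequency in ablated carriers minus that in control carriers. Confirm that controls stay steady. If mice already seize at baseline, "worsens epilepsy" is your strongest possible claim.

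This susceptibility rests on limited evidence, and its cause is unsettled. If your operated control carriers stay seizure-free under adequate monitoring, the worry recedes.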